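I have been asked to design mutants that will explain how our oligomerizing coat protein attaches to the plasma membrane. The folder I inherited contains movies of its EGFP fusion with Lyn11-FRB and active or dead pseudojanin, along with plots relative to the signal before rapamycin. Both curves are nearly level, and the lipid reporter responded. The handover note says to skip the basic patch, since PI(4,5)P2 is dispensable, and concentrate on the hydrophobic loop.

My whole mutant list rests on that negative result, so what did those cells start with? All of them contained Lyn11-FRB, which can itself reduce a protein's membrane localization. The dead control would share the reduction, and the plots would relabel whatever survived as 100%. I could be looking at a small, stubborn remnant, however well the reporter responded. The evidence comes from just one protein, and the anchor was not proven to cause its negative result, so I need my own check.

First, I will image our protein alone, with the anchor, and with the complete system, plus free EGFP separately. I will match expression, total DNA and hours since transfection. Lipid reporters get their own wells because they can displace the protein too.

Second, I will take mean membrane and cytosolic intensities, compute L = 100 × M/(M + C), and compare conditions without rescaling. This is the comparison that matters most. I will also see whether the usual coat structures still form.

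Third, I will work out what total release would leave, which is 100 × L(EGFP)/L(baseline). If that is near 100%, level curves tell me very little.

Fourth, if the anchor lowers L, I will try less anchor or another tether. Neither fix is assured, so localization must recover and rapamycin must still release the reporter.

Fifth, I will leave the anchor out and co-express constitutively active 5-phosphatase IV for roughly 14 hours, beside inactive enzyme and protein alone. A PI(4,5)P2 reporter should come off while a phosphatidylserine reporter stays put.

If only active enzyme displaces our protein, the basic patch goes back on my list. That could reflect recruitment, assembly or indirect effects, so I would test binding on PI(4,5)P2 vesicles with and without phosphatidylserine. If the baseline is intact and well above the floor, and neither depletion matters, starting with the loop is reasonable.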